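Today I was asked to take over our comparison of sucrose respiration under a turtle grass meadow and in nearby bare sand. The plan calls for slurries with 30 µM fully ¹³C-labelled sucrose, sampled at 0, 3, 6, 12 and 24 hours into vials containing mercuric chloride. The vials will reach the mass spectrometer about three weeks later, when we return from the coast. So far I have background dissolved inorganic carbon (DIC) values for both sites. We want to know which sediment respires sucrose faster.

Ordinarily I would trust the poison and regress labelled DIC on time, but that counts anything respired during those three weeks as part of the incubation. Sediment cells can stay active despite plenty of mercury. My early vials will contain nearly 360 µM of sucrose ¹³C, so a little survival could lift them enough to make a fast site look slow.

I need to know how much sucrose had really gone at each sampling. I will take 5 ml every time, zero included, fix 3 ml, and put 2 ml straight into a −20 °C freezer without poison. Those must travel home frozen for gas chromatography–mass spectrometry of labelled and native sucrose.

Then I will set each vial's excess ¹³C, [DIC] × (its atom fraction − the natural fraction), against twelve times the drop in labelled sucrose. If 5 µM has gone, my limit is 60 µM. Anything over its limit by more than the combined errors gets excluded and reported, though small failures could still escape me.

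Only then will I fit slopes, correct for withdrawals, headspace and dilution, and divide by each site's labelled share of sucrose.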